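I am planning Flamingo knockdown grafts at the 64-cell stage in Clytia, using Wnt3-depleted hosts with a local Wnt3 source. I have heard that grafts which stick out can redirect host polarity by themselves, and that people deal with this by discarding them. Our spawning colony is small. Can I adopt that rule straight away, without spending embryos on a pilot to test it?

Yes, use it from the first batch, with matched controls alongside. Screening by shape is your best bet, and in your system well-integrated control grafts leave polarity normal. Controls lacking only the Flamingo morpholino will show whether the screen is enough in your hands.

Budget for losing around a third of grafts. Mount embryos without compression, collect cortical actin stacks, and compare side views with ungrafted epithelium before looking at polarity. Tally protrusions, rosettes and elongated border cells for each treatment. Drop the protruding grafts, because they act as aboral poles even with Flamingo intact.

Among the rest, use grafts distant from the Wnt3 source, since the knockdown reversal is absent close to it. Compare circular mean directions on each side of the graft, with embryos as replicates. Expect reversed aboral neighbours and normal oral and lateral ones.

Should flush controls also reorient the host, try injecting morpholino and tracer into one blastomere at the 16-cell stage. That is workable, though not shown to be better. For now, put the embryos you would have spent on a pilot into concurrent controls.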